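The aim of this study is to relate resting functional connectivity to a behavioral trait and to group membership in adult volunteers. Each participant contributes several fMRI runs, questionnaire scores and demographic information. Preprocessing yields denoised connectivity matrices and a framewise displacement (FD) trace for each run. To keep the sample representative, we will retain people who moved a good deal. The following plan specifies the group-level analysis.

People with equal mean FD can differ in how spiky, fast or persistent their movement is. These properties can relate to both connectivity and group, so we will adjust for several dimensions of motion.

1. We will describe each run's FD distribution by its mean, median, standard deviation, skewness, log maximum, and the shape and log scale of a fitted gamma distribution.
2. A maximal overlap wavelet transform will supply the fraction of variance at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to variance at 0.005–0.01 Hz. We will choose levels for our repetition time (TR), given that level j covers 1/(2^(j+1)·TR) to 1/(2^j·TR) Hz.
3. MATLAB's wfbmesti will supply three Hurst indices, based on second differences, their wavelet equivalent, and the slope of log wavelet variance across levels.
4. We will average these twelve features across runs, standardize them across participants and perform principal component analysis, checking that loadings agree between random halves of the sample.
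5. We will regress the first five components out of connectivity and predict the residuals from the twelve features by partial least squares, permuting participants to assess significance. We will add components until prediction is no longer detectable. This test will set the number, because even a component with little variance can matter.
6. We will test trait and group against every component and every feature.
7. We will report each connectivity effect twice, first covarying mean FD alone and then covarying the retained components.

The component structure is reproducible in young adults, but evidence for group differences is exploratory, and the size and direction of any bias are unknown. Our pipeline may need a different number of components, and spectral and Hurst features will be noisy for anyone with only one short run.

We will describe surviving effects as robust to the measured motion features, with breathing and global signal still possible explanations. Weakened effects will be interpreted cautiously, since adjustment can remove real trait variance.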